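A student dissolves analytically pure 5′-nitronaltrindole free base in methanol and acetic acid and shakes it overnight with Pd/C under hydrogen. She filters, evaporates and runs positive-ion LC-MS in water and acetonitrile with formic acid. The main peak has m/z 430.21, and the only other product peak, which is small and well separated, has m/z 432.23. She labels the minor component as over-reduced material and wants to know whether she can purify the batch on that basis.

Start by subtracting the target's mass from the byproduct's mass. Here, 432.23 − 430.21 = 2.02, which corresponds to two extra hydrogen atoms.

Question 1. Does this support her assignment?

Yes. The calculated [M+H]⁺ of the amine is 430.21, and a gain of two hydrogens is what over-reduction produces. The minor component has its own retention time, so it cannot simply be a natural isotope peak of the target. Opening of the ether bridge is one possible explanation, although mass alone does not locate the change.

Question 2. When would a byproduct of such a reduction call for a different explanation, and does that apply here?

Hydrogenating a nitro-substituted phenolic morphinan over Pd/C in HCl buffer can give a monochlorinated amine, probably substituted on the phenol ring. The evidence is limited to one substrate, but the possibility deserves a check when HCl or a hydrochloride salt is present. For this amine, it would appear as coeluting ions at 464.17 and 466.17 in a ratio near 3:1. However, she used the free base in methanol and acetic acid. Her mixture has no chlorine source, so that problem does not apply and the ordinary reading stands.

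Question 3. How should she finish the job?

She should first confirm completion in the existing run by checking that the nitro compound at 460.19 and the hydroxylamine at 446.21 are absent. Next, she should integrate the UV trace for a rough estimate of the impurity level and purify the amine by her usual chromatography. She can then pool the fractions containing the target without the separate 432.23 component, remove the solvent, and confirm identity and purity by LC-MS and proton NMR. For later batches, she can keep the same solvent and acid, monitor the reaction, and stop once the nitro compound and hydroxylamine have been consumed.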